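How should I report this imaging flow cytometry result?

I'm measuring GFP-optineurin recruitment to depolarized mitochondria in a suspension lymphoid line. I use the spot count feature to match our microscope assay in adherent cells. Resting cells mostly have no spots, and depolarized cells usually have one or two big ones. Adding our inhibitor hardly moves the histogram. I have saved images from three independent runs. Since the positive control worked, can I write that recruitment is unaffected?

A histogram like yours arises when labelled mitochondria crowd together and the mask treats the whole cluster as one object. The count steps up once recruitment is detectable, then barely changes as more protein arrives. Your positive control can therefore work while partial inhibition goes unseen, and you can't yet say "unaffected".

Reanalyse the saved images. Using the controls, build a punctum mask that captures entire clusters, and a cytoplasm mask that excludes both these and the nucleus. Make two features your primary outcomes:

- Total area is the sum of all punctum areas in a cell.
- Relative intensity is mean fluorescence in the punctum mask divided by mean fluorescence in that cell's cytoplasm mask.

Spotless cells have zero area and an undefined ratio, so give their percentage as well. Summarize each run and report counts alongside. If both features drop, that supports weaker recruitment at this time point, once you've checked viability and mitochondrial clustering. Evidence for your setup is limited, so confirm that a milder depolarization gives intermediate values.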